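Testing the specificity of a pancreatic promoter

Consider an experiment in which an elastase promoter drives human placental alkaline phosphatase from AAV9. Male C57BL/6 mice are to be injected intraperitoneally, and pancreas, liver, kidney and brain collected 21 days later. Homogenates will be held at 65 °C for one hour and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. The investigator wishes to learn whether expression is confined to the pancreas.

Measure kidneys from vehicle-treated mice beside those from vector recipients, and keep part of each for reporter staining or mRNA analysis. Although heat and inhibitor adequately suppress background in the other organs, kidney homogenates from these mice remain highly active in the absence of vector. Comparison with buffer or liver can therefore suggest leakage where there is none. Similarly high values in both groups, with negative staining, indicate background, though weak expression remains possible. Assign kidney activity to the reporter only when it surpasses the vehicle level and the independent assay corroborates it.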